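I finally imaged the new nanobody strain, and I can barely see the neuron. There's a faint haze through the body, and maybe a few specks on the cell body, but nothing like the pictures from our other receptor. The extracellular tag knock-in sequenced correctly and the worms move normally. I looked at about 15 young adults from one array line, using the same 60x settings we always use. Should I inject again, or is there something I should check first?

Don't inject yet. The haze suggests the nanobody is being secreted, and my best bet is that this receptor is simply scarcer than your other one. It could also be internalized more slowly, since accumulated nanobody can supply much of a neuron's brightness. A direct fluorescent knock-in would help tell these apart.

- Look at the coelomocytes first. Bright ones confirm secretion. If they're dark, check the construct and try another line.
- Compare with the same array in untagged worms, using longer exposures. Specks that depend on the tag probably represent bound, internalized nanobody.
- Image larvae too, in case expression peaks earlier.
- Cross the array into your other receptor strain, if the epitope matches. Good labeling there clears the array.

If haze swamps real signal, reinject with five to ten times less nanobody plasmid and keep several lines. If nothing depends on the tag, try tandem epitopes or a more exposed site.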